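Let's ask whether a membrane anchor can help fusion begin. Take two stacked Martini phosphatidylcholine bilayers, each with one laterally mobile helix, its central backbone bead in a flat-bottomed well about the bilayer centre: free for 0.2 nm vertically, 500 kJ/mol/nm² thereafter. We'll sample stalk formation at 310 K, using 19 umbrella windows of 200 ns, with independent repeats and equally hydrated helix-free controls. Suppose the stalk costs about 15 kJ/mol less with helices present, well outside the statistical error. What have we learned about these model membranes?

We first compare the difference with thermal energy, about 2.6 kJ/mol at 310 K. A drop of 15 kJ/mol is nearly six times that, making the stalk roughly 300 times more probable relative to the flat bilayers. Since hydration is matched, we cannot attribute this to a drier gap.

We might ask whether the well prevents a vertical shift that the helices need. Hydrophobic matching already keeps a transmembrane helix near the bilayer centre, and restraining one bead leaves it free to tilt and diffuse. The wall is also soft, with an extra 0.1 nm costing only about 2.5 kJ/mol. To manufacture our result, the well would have to strain the flat state heavily, where a centred helix scarcely feels it. If it instead hinders movement at the stalk, it raises the stalk's cost, and we have slightly underestimated the benefit.

We have therefore learned that, in these model membranes at this hydration, the anchors alone stabilise the stalk by about 15 kJ/mol, favouring the first step of fusion.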